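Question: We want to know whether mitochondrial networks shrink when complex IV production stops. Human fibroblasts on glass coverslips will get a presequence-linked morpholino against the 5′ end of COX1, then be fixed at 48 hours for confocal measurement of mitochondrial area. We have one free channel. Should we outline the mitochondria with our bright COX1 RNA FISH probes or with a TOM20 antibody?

Best answer: One of those options makes the molecule you are interfering with double as your measuring stick. A marker has to be indifferent to the treatment, and a transcript that can no longer be translated may change in abundance even though the treatment doesn't cut it. If the FISH signal fades, parts of the network will slip below your threshold. You could report shrinkage, or even mitophagy, with all the mitochondria still there.

Use TOM20. A morpholino that blocks COX1 translation can rapidly remove much of the COX1 mRNA signal from cultured human cells, because the transcript itself declines, while mitochondrial DNA stays constant. The link to translation is unproven, and other labs' experience with ribosome inhibitors is inconsistent, so see whether it happens in your fibroblasts.

In parallel wells, measure COX1 mRNA at a few hours, 24 hours and 48 hours, against a nuclear reference and several untargeted mitochondrial transcripts. A fall against both indicates selective loss of that message. Check mitochondrial DNA copy number alongside. Also label new mitochondrial proteins under emetine before you commit to imaging, because that will tell you whether COX1 is silenced even if its RNA doesn't move.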